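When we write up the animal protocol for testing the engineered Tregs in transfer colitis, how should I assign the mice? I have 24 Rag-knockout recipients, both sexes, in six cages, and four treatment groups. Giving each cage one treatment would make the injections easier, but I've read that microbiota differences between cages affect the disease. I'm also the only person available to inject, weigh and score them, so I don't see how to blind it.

Put all four treatments in every cage. Assuming six single-sex cages of four, randomly assign one mouse per cage to each treatment, giving six per group, balanced for sex and microbiota. Analyse with cage as a block, and check that six gives adequate power. Treating whole cages would leave only one or two independent units per group.

Blinding takes just ten minutes of a colleague's time. Ear-mark the mice, prepare identical syringes, and have the colleague allocate and relabel them by mouse number, keeping the key until analysis is finished.

If nobody can help, score with the allocation list out of sight, make histology on independently coded slides your primary endpoint, and state which steps were unblinded. Either way, fix the scoring criteria, exclusions and humane endpoints beforehand.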